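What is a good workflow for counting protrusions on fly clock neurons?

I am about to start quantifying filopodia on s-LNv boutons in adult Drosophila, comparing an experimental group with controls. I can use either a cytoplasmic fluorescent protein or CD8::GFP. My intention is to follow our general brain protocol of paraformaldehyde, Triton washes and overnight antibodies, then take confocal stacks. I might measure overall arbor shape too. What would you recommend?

Best answer: Use CD8::GFP and image the brains fresh and unfixed. Your general protocol can leave far fewer filopodia visible while the arbor still looks excellent, most likely as a result of the processing. The cytoplasmic protein can miss them even in live cells.

1. Prepare and filter saline containing, in mM, 103 NaCl, 3 KCl, 5 TES, 8 trehalose, 10 glucose, 26 NaHCO3, 1 NaH2PO4, 4 MgCl2 and 1.5 CaCl2.
2. Dissect a brain, mount it in that saline and image its own fluorescence straight away. Give both groups the same reporter and the same delay. If the reporter induces some protrusions, both groups will at least share that exposure.
3. Before depending on the numbers, image a set of terminals live, again after fixation alone, and again after detergent and staining. Keep other brains unfixed in saline and image them at equal times. Score everything blind.
4. Find the stage at which counts fall. If the filopodia are too fragile for fixation, the drop should appear before any Triton is added. If counts hold until detergent and staining, fixation without detergent may serve you. If they climb in saline, suspect that dissection is generating some.

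For gross shape, use separate flies with cytoplasmic Pdf-RFP and no CD8::GFP. The morning-to-night change in spread is blunted or undetectable in fixed s-LNvs expressing CD8::GFP under Pdf-GAL4. Fix the heads in 4% paraformaldehyde, pH 7.5, for 50 minutes at room temperature with gentle agitation, then dissect. Avoid unagitated fixation on ice and fixation of ethanol-de-waxed whole flies, as each deforms roughly three brains in four. Stick to one mounting medium, because the choice alters measured length and complexity.

Set up both crosses, and take your filopodial counts from the unfixed CD8::GFP brains.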